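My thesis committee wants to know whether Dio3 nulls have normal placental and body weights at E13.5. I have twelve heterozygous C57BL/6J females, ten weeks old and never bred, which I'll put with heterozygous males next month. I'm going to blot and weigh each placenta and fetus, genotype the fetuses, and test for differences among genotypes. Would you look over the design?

Add a second cross before you start. At E13.5 your three genotypes will look alike on both weights, yet all have heavier placentas and lighter bodies than conceptuses of wild-type parents. Testing genotypes alone would lead you to tell the committee that nothing is wrong.

Set aside a similar number of ten-week-old, never-bred wild-type females from your colony, preferably sisters of your heterozygotes. Pair them with wild-type colony males as old as your other studs. Use the same nights and the same short mating window for both crosses, and dissect and blot identically.

Enter the results under four headings: null, heterozygous, intercross wild type and control-cross wild type. Resist combining the wild types to increase your sample, since that would blur the difference you need to see. Test genotype within litters, then compare each intercross group with the control cross using litter means.

If you also examine palates and hearts, include every group, because some wild-type littermates have defects. Show the committee the nulls against both wild-type baselines, and reserve those sisters now.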